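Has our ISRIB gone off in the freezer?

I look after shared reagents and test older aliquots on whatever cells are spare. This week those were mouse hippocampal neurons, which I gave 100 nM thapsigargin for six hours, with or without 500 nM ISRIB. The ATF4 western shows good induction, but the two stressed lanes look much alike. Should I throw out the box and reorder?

Keep the box until you have repeated that treatment in HEK293 cells. If ATF4 disappears there, your stock works.

A neuronal blot cannot settle the question. At your doses, rat cortical neurons can keep almost full ATF4 induction even though ISRIB is partly relieving their translational block and suppressing ATF4 in the non-neuronal cells beside them. Support for this is slim, other labs' results are mixed, and mouse hippocampal cells may differ.

To find out, prepare vehicle, thapsigargin, thapsigargin with ISRIB, and thapsigargin with 2 µM GSK2606414, ideally at several stressor doses. GSK2606414 inhibits PERK and should lower ATF4 even where ISRIB does not. Measure nuclear ATF4 separately in cells with and without MAP2. In matching wells treated for five hours, pulse with 50 µM homopropargylglycine for 30 minutes without methionine, then click on a fluorophore and image individual neurons. Cycloheximide provides the negative control.

For both signals, divide the change caused by the drug back toward baseline by the change caused by stress. Appreciable recovery of translation with little ATF4 reversal means that the drug is active but selective.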